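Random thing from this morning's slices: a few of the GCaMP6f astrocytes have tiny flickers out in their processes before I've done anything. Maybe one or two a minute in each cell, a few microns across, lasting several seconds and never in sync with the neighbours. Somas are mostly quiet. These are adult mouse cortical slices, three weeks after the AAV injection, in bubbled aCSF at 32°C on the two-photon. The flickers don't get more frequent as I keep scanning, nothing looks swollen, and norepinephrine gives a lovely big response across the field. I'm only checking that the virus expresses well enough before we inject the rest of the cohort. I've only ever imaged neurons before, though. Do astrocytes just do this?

Yes, they do. Those are spontaneous calcium microdomains, and brief, local, unsynchronised events in the processes with mostly quiet somas are just what you'd expect in healthy adult cortical slices. Many persist even when neuronal firing is blocked. The steady rate during scanning and lack of swelling argue against photodamage, and the big norepinephrine response shows that the cells and sensor are working.

Seeing events that small also suggests that expression is good enough, so I'd go ahead with the cohort using the same virus batch, dose and three-week interval. While you have slices on the rig, it's worth saving a few things for reference:

1. Take a low-magnification stack to confirm that expression covers the region you need. Resting GCaMP6f is dim, so coverage is easiest to judge during norepinephrine.
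2. Record about five minutes of baseline at 1 to 2 frames per second or faster, at least 30 to 40 µm below the cut surface, and note the laser power.
3. Apply norepinephrine last, because a large response can alter spontaneous activity for a while afterwards.

When you get to analysis, the soma ROIs you'd use for neurons will miss most of this activity. An event-based tool such as AQuA handles it much better, and this morning's recordings would make good practice data.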